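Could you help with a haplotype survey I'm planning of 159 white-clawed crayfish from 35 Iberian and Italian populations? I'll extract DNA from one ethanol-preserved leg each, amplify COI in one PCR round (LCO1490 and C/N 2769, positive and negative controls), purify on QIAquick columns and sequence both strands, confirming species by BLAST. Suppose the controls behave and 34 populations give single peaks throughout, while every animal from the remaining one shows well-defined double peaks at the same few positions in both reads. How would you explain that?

Let's walk a leg through the bench and ask what could add a second base. Ethanol preserves sequence, and storage damage would be scattered. Polymerase errors would also differ between tubes, and must arise very early from very few templates to give strong peaks. Columns can leave salt or ethanol, spoiling reads, but cannot make matching substitutions on both strands in every animal.

Could shared ethanol, forceps or extraction reagents carry another crayfish's DNA? We would need it to rival the leg's abundant mitochondrial DNA in every sample, while sparing the controls and 34 other populations. That is unlikely, although a clean PCR blank doesn't test the collecting jar.

The primers, however, will copy any matching template, including a nuclear copy of COI. Such copies are usually heavily outnumbered in muscle, but a mitochondrial primer-site mismatch could favour one locally, and BLAST would still say crayfish.

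So we most likely have two real COI-like sequences in these animals. Maternally inherited heteroplasmy fits a few shared positions well, with a nuclear copy the main alternative. We can distinguish them by re-extracting inner muscle, cloning and translating both variants to look for stops, and checking whether both persist in long-range mitochondrial PCR. An intact reading frame alone won't exclude a recent nuclear copy.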